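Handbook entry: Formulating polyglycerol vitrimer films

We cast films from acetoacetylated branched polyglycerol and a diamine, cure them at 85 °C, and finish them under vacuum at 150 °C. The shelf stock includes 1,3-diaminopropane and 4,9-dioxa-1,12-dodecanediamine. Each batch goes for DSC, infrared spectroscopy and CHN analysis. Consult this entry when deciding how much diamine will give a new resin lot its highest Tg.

1. Add three to the number of atoms between the nitrogens. This gives the ring formed if a singly attached diamine attacks its own enamine. Diaminopropane gives a favorable six-membered aminal, which uses an acetoacetate without joining chains and apparently withstands the vacuum step.

2. Charge diaminopropane at 1.0–1.2 amine groups per acetoacetate. This matters most, because a generous excess promotes single attachment and lowers the final Tg, even in thin films.

3. For each new lot, test several ratios between 1 and 2.5, since the position of the maximum is approximate.

4. Repeat the series with the ether diamine. Its ring would be unfavorably large, so stripping converts pendant amines into crosslinks and Tg should level off. Prefer it whenever its lower Tg is acceptable.

5. Compare spectra before and after stripping. An ester band returning at 1739 cm⁻¹, with one near 1238 cm⁻¹ and no ketone at 1714 cm⁻¹, suggests aminal.

6. Judge crosslinking by swelling or rubbery modulus. CHN results can look stoichiometric in a poor network, and the aminal explanation is only probable.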